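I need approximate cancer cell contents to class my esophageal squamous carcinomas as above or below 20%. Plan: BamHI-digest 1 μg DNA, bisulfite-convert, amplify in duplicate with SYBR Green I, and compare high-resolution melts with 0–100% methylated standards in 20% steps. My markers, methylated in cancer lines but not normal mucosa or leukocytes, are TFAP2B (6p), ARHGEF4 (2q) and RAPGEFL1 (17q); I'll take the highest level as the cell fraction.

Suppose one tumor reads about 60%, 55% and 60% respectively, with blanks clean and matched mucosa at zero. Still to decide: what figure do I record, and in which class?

Let's imagine we record 60% and the tumor really contains under 20% cancer cells. Working backwards, where could that happen with clean controls?

The melt could overstate methylation if methylated templates amplified preferentially. But standards processed the same way share that bias, and mucosa reading zero argues against background methylation or generally failed conversion. We might misjudge by part of a standard interval, but hardly by two whole intervals in three assays.

Further back is the step our controls cannot see: we count DNA copies and call them cells. Esophageal squamous carcinomas are often aneuploid, and taking the highest marker favors any gained locus. How much gain would we need? With 20% cancer cells among diploid normal cells, a 60% reading requires twelve methylated copies per cancer cell. We would need about that many at 6p, 2q and 17q together, which is implausible. Their agreement also means that choosing the highest adds very little.

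Whole-genome doubling is more realistic, and it would shift all three together. Even so, a 60% reading corresponds to 50% cancer cells if they are triploid and about 43% if they are tetraploid, assuming every copy is methylated. Copy loss or incomplete methylation would make us underestimate the fraction, leaving the class unchanged. These effects could matter for a tumor reading near the cutoff, but this one has ample margin.

We record approximately 60%, as a methylation-based estimate of cancer cell content, and class the tumor as above 20%.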